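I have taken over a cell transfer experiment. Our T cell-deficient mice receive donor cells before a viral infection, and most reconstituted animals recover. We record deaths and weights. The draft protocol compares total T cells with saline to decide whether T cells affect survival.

Each recipient's fate reflects protection minus immune damage. Either subset alone might do more harm than no cells, so matching survival with saline and total cells could hide real effects. I will include CD4-only and CD8-only recipients from the outset, testing each group against fully reconstituted mice by log-rank at 0.05/3. Before dismissing T cells, I will compare daily weights and survivors' viral loads at three weeks. Evidence for such reversal comes from one immunodeficient depletion model, and others differ, so my four groups must show whether it happens here.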